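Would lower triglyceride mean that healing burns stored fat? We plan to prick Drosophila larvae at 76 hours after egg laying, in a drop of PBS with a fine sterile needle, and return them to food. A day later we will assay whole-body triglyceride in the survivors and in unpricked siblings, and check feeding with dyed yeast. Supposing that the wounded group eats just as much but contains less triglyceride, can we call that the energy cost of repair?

Best answer: Most readers will suspect lost appetite, but equal feeding would dispose of that.

The harder problem is that you are measuring what remains in a pressurized container after piercing it. Contents can leave through the hole, and a later inventory can't tell what was consumed from what was spilled.

Here the container is the larva, and most of its triglyceride sits in the fat body. At this stage, fat body and gut regularly burst through punctures made in PBS, and you can't rely on a fine needle to stop them. Survivors that have shed fat body would read low, while your controls have no such route of loss. You could therefore get exactly this result even if repair cost next to nothing.

To make the comparison interpretable, do the wounding under mineral oil. It keeps the organs inside, though the evidence is qualitative and the mechanism untested. Pipette 50 µL onto a pad of about eight parafilm sheets, move the larvae in, and prick the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Leave both groups in oil on ice for ten minutes. Inspect them before they go back on food, and reject any with tissue showing. If that is common, check that oil covers the site, then check needle depth. The next day, assay wounded larvae only if they carry a melanized clot.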